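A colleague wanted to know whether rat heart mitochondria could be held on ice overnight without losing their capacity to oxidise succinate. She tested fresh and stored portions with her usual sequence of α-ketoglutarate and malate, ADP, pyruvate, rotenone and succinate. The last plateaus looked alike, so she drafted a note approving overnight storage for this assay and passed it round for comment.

Both portions met succinate in a chamber that already held α-ketoglutarate, with no added glutamate. Through aspartate aminotransferase, α-ketoglutarate favours formation of oxaloacetate, a strong inhibitor of succinate dehydrogenase, whereas glutamate consumes it. Rotenone does not block that reaction. Her plateaus might agree because both were inhibited.

In brain mitochondria, the suppression can be large enough to hide a loss of roughly a fifth. The oxaloacetate explanation is inferred, and heart may behave differently, so she should check directly.

She should test fresh and stored portions with 10 mM glutamate and 2 mM malate, followed by 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, checking doses by titration. Parallel chambers with her original mixture will give each portion's suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). One correction factor would be unsafe, because storage might alter the suppression.

Approval should rest on the glutamate runs. If those also agree, and still do with succinate added before rotenone, her conclusion is supported.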